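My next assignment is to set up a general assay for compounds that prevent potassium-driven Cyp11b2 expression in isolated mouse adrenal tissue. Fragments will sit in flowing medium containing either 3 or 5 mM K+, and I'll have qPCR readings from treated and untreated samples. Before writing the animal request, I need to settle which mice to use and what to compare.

The choice that matters most is sex. Ninety minutes at 5 mM gives about twice the baseline transcript in female fragments, but no detectable increase in male fragments. Requesting males out of habit could leave me with an assay incapable of showing inhibition.

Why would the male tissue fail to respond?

The reason is unknown. It might need signals that are lost when the gland is isolated, or it might need more potassium or more time. Neither explanation is established, so I can't count on a bigger stimulus to rescue it.

The difference is known in eight-week-old C57BL/6 mice, and other strains or ages may behave differently. Whatever I receive, my first run will contain no inhibitor. One adrenal per mouse gets 5 mM, and the other stays at 3 mM as its calibrator. After reference-gene normalization, I'll calculate 2^(−ΔΔCt), expecting the stimulated side to come up about a cycle earlier. No induction would mean troubleshooting.

I'm requesting females of that strain and age, and compounds will follow once I've seen them respond.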